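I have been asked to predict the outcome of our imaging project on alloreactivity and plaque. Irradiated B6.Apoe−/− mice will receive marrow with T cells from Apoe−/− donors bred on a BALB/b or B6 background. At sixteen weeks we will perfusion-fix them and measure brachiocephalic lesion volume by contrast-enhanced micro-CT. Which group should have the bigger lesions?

The scanner will be measuring something partly made of graft, and the grafts come from different strains. Whenever the source of a stimulus also provides the responding cells, a stronger stimulus can be offset by less responsive cells.

BALB/b provides the alloreactive T cells, but also macrophages from a plaque-resistant strain. In early Ldlr−/− lesions the balance can favour smaller plaques than B6 grafts give, even though the T cells do damage. Background is probably responsible, though other groups' results are mixed. For a different knockout, artery and age I can only suspect the same, so I can't honestly rank these arms. A low volume might be misread as benefit.

I will request marrow-only arms for both donors, and compare them to check for a strain effect. Then I can make a useful prediction. BALB/b marrow plus T cells should exceed BALB/b marrow alone, and that will be our primary contrast. The B6 pair, there only to test whether mismatch is necessary, should barely differ.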